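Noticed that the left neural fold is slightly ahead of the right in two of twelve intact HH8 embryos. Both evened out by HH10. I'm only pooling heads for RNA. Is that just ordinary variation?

Yes, that is almost certainly ordinary variation. The neural folds rise and meet quickly around HH8, and the two sides aren't perfectly synchronised, so a single look will catch a few embryos with one fold slightly ahead. A small tilt of the embryo or oblique lighting can give the same impression. Both being on the left means little with only two cases, and the fact that they evened out by HH10 is the best reassurance you could have. I'd include them in the pool.

A few other things will affect your RNA much more:

- Match pools by somite count, since embryos incubated for the same time can differ by a stage or more. HH10 is ten somites, and nine to eleven is a sensible window.
- Cut at the same landmark each time, such as just ahead of the first somite, and be consistent about removing the heart, which otherwise adds a variable amount of cardiac RNA.
- Dissect in cold PBS and move the heads promptly into lysis buffer, or snap-freeze them with as little liquid as possible.
- Make at least three independent pools of equal size if you are comparing conditions.

I would only leave out a head that is clearly abnormal at collection, for example one that is stunted, kinked or still wide open at the midbrain when its stage-matched siblings have closed. An open anterior neuropore and an incompletely closed hindbrain are normal at HH10.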